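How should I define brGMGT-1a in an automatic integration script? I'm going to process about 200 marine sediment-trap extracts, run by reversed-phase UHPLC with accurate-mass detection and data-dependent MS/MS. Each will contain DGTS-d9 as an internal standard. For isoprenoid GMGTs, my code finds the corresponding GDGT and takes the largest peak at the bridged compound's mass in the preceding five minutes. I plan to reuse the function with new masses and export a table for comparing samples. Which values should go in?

Change the time window as well as the masses. Your function suits isoprenoid GMGTs, which precede their unbridged equivalents by a few minutes. On one reversed-phase method, however, brGMGT-1a follows brGDGT-1a, as a double peak roughly 0.4 and 0.7 minutes later. A script that only looks backwards would miss it and report either zero or some other compound.

1. Find brGDGT-1a, [M+H]⁺ at m/z 1022.010, and store its apex as each run's anchor. Keep the tolerance near 3 ppm as a precaution, since the second carbon-13 isotope peak of brGMGT-1a is only about 9 ppm lower.

2. Extract m/z 1019.994. List candidates in the minute after the anchor first, then those in the rest of the trace, as the offsets aren't established for other columns or gradients.

3. Drop the rule that the largest peak wins. The single-ring brGDGT-1b has the same formula as your target, so no mass tolerance will separate them. Compare each candidate's MS/MS with published spectra, accepting brGMGT-1a matches and rejecting brGDGT-1b matches. If the accepted peaks fall at different offsets, put those in the script.

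4. Handle the unresolved cases explicitly. If no MS/MS was triggered, label a double peak just after the anchor as provisional. If nothing matches clearly, run an extract known to contain brGMGT-1a before recording an absence.

5. Integrate both parts of the double peak when both qualify, so that the peak picker doesn't stop at the valley. One workable measure is the sum of the [M+H]⁺, [M+NH₄]⁺ and [M+Na]⁺ areas, where present, divided by the DGTS-d9 area.

Without response factors, those values won't give true ratios between different lipids. Export one normalised brGMGT-1a value per extract, together with its assignment status, and compare that value across your samples.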